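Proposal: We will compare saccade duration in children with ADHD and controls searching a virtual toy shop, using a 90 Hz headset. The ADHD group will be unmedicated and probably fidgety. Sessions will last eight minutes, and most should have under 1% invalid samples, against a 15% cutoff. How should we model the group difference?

Review: Your instrument may record one group less completely. Whenever a score responds to something incidental, groups differing in that respect seem to differ biologically. Gene-silencing RNAs, for instance, can look weak when their target lies far from a reporter's fluorescent gene, possibly because translation continues after distant cutting.

Here the incidental quantity is data loss. A saccade spans about five samples, so gaps probably clip it, and fidgety children could appear to make briefer saccades even with losses this small.

Please report duration against group, age and sex, both with and without percent invalid samples as a continuous covariate. Do so even if ADHD causes the loss, since that route can be measurement error. Confirm that the groups overlap in loss, and call the difference robust only if it survives adjustment.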